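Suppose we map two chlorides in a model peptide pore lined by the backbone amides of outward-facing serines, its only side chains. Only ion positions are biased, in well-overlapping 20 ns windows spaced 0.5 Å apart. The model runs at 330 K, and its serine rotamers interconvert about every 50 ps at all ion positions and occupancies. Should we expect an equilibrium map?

Poorly connected windows are the familiar worry, but these overlap well. The less obvious feature is that the ions bind backbone groups whose side chains can rotate. Such a rotation can reshape a site from behind, and if it happens rarely, each window holds an arbitrary mixture of shapes. In the exchanger CLC-ec1, Phe357 can erase the doubly occupied minimum this way without its ring touching an ion.

That failure requires flips to be scarce within a window. Here, 20 ns divided by 50 ps gives about 400 flips, wherever the ions sit. Each window therefore samples the rotamers in their proper proportions.

Expect a map correctly averaged over the side chains. Leave the torsions free, bias the ion positions as planned, and combine all the windows in one WHAM calculation.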